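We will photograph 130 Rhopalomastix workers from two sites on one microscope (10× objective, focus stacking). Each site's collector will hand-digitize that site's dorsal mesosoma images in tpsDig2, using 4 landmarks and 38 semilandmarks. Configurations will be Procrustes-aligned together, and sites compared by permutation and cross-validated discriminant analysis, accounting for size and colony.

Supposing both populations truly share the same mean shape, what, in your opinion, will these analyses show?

Let's write each measured shape as true shape, plus the digitizer's habitual offset, plus random placement error. The random part mostly adds scatter and reduces power. With roughly 65 workers per site it averages down and will not ordinarily create a mean difference.

The habitual offset does not average down. One person may trace slightly outside a blurred edge, or place the end of a rounded corner slightly farther forward. Because each collector digitizes only their own site, our site label is also our digitizer label. And with just four landmarks anchoring 38 semilandmarks, one differently interpreted anchor can shift a whole run of points together.

How large must that be? As a rough estimate, an offset of one within-site standard deviation along a single shape direction allows about 69% correct assignment, and two allows about 84%. On a mesosoma under a millimeter or so long, local shape variation may amount to only several micrometers, so consistent differences of a few pixels could reach that range.

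Now we follow it through the analysis. Procrustes alignment removes position, orientation and scale, but retains this distortion. Sliding the semilandmarks would reduce spacing differences while leaving differences in the traced outline. Size adjustment won't remove it, and colonies are nested within digitizer. Even held-out colonies carry their digitizer's signature, so cross-validation rewards it.

We should therefore expect a significant apparent site difference and above-chance, possibly high, classification despite identical true means. Its strength depends on the two people, and these data alone cannot separate it from biology. We should have one person digitize all the images with sites intermixed, or have both digitize images from both sites and fit a digitizer effect. The same photographs will serve.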